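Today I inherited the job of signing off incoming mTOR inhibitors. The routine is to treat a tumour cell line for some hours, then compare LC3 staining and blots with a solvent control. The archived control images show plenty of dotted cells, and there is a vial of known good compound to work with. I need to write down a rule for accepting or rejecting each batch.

Those dotted controls make me suspect that autophagy is already running fast. Since it consumes LC3-II as well as making it, a working inhibitor could clear puncta faster than they form. Demanding an increase might make me reject good material. Evidence for this is thin, so I will let the known compound show me the direction under my conditions before writing limits. If LC3 drops, I will require a similar drop from new batches, check that chloroquine abolishes it, and confirm that S6 phosphorylation is lost with drug alone.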